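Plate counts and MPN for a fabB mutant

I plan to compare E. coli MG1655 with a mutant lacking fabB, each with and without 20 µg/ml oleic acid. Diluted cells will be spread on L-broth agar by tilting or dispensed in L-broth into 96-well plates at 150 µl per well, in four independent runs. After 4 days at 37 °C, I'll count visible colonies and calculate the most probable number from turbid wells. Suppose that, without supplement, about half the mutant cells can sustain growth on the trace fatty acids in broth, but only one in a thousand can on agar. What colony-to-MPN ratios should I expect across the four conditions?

I'm comparing two ways of detecting a founding cell, so I need to know whether their detection thresholds cancel. Could slow mutants form invisible microcolonies while equivalent growth scores in a well? A visible colony needs roughly a million to ten million cells. Turbidity needs roughly ten million per millilitre or more, so at least 1.5 million in 150 µl. Both therefore require about 20 to 23 doublings, which four days allows even at four hours per doubling. Cells that stall as microcolonies have failed to sustain growth, which is the very difference being measured. I don't see thresholds creating a 500-fold gap.

I also wonder whether oleate rescues equally in both formats. Losing FabB blocks unsaturated fatty acid synthesis, and at a rough requirement of 10 fg per cell, 20 µg/ml supports around a billion cells per millilitre or more. That is ample for turbid wells and visible colonies.

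I therefore expect colony-to-MPN ratios near 1 for MG1655 with or without oleate, and near 1 for the supplemented mutant. For the unsupplemented mutant, I expect 0.001 divided by 0.5, or about 0.002. Its MPN will be only about halved, while its plates will need roughly a thousandfold more cells to give comparable colony counts.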